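When does "nothing happened" just mean "too soon"? In certain mutant mice with few uterine glands and a weak progesterone response, the signal that triggers embryo implantation fails when injected on the normal day. Rescue seems impossible, but the uterus is merely running late, and the same injection works a day afterwards.

The enzyme ACF slides nucleosomes, the protein spools that package DNA. With little enzyme present, a nucleosome with one defective face can linger mid-fragment for hours and appear to have finished. Over days it travels onward, the delay probably reflecting slow equilibration. In both cases, timing taken from normal behaviour hides what the slower system can do.

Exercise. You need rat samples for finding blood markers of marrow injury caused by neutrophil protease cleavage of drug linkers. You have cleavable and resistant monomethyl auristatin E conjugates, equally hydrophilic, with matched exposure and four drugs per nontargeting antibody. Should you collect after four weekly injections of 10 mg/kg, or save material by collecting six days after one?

Solution. Day 6 corresponds to the normal implantation day or the brief sliding assay, and apparently healthy marrow to the unresponsive uterus or lingering nucleosome. That date suits acute toxicity, which appears to track hydrophobicity. Cleavage seems to injure marrow cumulatively, so early samples may contain little relevant damage, and good markers would be rejected.

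The cases share a timing error and no known mechanism. Here exposure must be repeated as well as observation prolonged, and the schedule comes from limited experience with these conjugates.

Choose the first design. Dose five or six rats per group intravenously on days 1, 8, 15 and 22, including a vehicle group. Bank plasma and count neutrophils and reticulocytes before dosing on days 8 and 22, then on day 29. Grade sternum and femur marrow that day, and seek markers that follow any late divergence between conjugates.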